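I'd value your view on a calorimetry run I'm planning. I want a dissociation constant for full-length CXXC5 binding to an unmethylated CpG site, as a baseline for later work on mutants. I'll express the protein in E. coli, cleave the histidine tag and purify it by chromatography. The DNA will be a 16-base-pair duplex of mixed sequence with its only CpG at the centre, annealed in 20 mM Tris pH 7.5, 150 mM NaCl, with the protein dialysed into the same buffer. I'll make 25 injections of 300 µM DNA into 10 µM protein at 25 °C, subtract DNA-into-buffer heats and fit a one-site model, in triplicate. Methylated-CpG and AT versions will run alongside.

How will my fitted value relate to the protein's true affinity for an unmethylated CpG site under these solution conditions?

Let's follow the protein into the cell first. CXXC5 binds through a cysteine-rich zinc-binding domain, so some could lose zinc, oxidise or aggregate during purification and dialysis. Molecules that no longer bind mainly lower the fitted stoichiometry. With that parameter floating, the affinity scale rests on the DNA concentration in the syringe, so even a 30% inactive fraction would barely move the dissociation constant.

Now we follow the DNA. A mixed-sequence 16-mer should remain duplex at 25 °C in 150 mM NaCl, and a 10% concentration error would give only about a 10% error in the constant. The buffers match, we subtract dilution heats, and any Tris protonation heat changes the apparent enthalpy without biasing the affinity in that buffer. At 10 µM protein, a constant anywhere from roughly 0.1 to a few micromolar should give a fittable curve, which is a reasonable range for this kind of domain.

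Could the flanks be supplying affinity that we credit to the CpG? CXXC domains read the CpG bases directly while also contacting the neighbouring backbone, so context can tune binding, perhaps by a few-fold. But every CpG site has flanks, and ours stay constant across the comparisons. To distort the one-site fit seriously, they would have to offer secondary sites approaching the CpG in strength. That is unlikely at this salt concentration with only one CpG, and the AT and methylated duplexes would expose it by binding nearly as well.

We should therefore expect the fitted value to be a good estimate of the true affinity for this unmethylated CpG site under these conditions, roughly within twofold, with much weaker binding to the two controls. We can report it with the duplex sequence and use it as the baseline for mutants measured on the same DNA.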